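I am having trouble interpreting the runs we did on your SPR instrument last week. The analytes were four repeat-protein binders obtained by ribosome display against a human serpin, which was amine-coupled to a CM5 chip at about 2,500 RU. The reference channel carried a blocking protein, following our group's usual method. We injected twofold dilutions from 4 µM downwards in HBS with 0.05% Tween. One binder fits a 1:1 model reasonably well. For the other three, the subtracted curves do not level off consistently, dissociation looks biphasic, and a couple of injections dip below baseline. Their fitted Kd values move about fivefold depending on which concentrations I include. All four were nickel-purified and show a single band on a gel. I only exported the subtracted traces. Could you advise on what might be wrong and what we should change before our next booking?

The likeliest problem is that three binders stick to the reference surface, since dips below baseline usually mean that the reference responded more than the active channel. I wouldn't quote their Kd values yet. Before rebooking, export the individual channels from the saved run. Curved, lingering responses on the reference indicate binding, whereas square steps indicate buffer mismatch.

For reference binding, use an activated, ethanolamine-blocked channel without protein, and try 300 mM NaCl if sticking persists. For mismatch, often from leftover imidazole, exchange the binders into the actual running buffer.

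Check which blocking protein was on the reference and whether it was also used in selection, since clones that bind a blocker can survive depletion against it. This matters most if it was ovalbumin, which is itself a serpin and could share an epitope with your target. In that case, titrate all four against it on a separate channel and compare with the target, because changing the reference would only hide any cross-reactivity.

Aggregates or oligomers are the next suspect, because they cause biphasic dissociation yet still give one band on a denaturing gel. Run SEC in running buffer and use fresh monomer, which also fixes any mismatch.

The surface is also too dense for kinetics, which encourages rebinding. Aim for 200 to 400 RU of serpin, ideally biotinylated and captured on streptavidin with a matching reference, since amine coupling can leave a mixed surface. Check that the serpin itself isn't cleaved or polymerised.

Next time, inject threefold dilutions from 1 µM at 30 to 50 µL/min, extending upwards only for weak binders. Include buffer blanks for double referencing, a repeated concentration and your well-behaved binder as a control. If the curves remain complex, capture the binders and inject the serpin instead.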